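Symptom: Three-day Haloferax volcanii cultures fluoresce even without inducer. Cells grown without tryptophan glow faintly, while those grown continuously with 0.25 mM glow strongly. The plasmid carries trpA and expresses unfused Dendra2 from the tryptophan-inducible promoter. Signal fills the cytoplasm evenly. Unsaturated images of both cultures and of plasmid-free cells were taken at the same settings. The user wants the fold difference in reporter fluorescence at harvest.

Diagnosis: A hasty verdict that the bright cells are full of aggregates would throw away a sound measurement. That concern belongs to stable, polymerizing fusions such as tagged FtsZ1. With those, stationary cultures can show foci equally often with or without inducer, although the uninduced spots are far dimmer and clear on regrowth, while the induced ones often persist.

Here Dendra2 has no partner to drive assembly, and the even signal agrees with that. There are no foci to miscount or to follow through regrowth. A faint glow above the plasmid-free level is consistent with ordinary promoter leakage in stationary phase.

Action: Use the existing images for the standard comparison.

1. Outline the cells and subtract the image background from each cell's mean pixel value.
2. Average these values for each culture, and subtract the plasmid-free average to remove autofluorescence.
3. Divide the induced value by the uninduced value, and report it as the fold difference at harvest.

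If the uninduced signal is indistinguishable from the plasmid-free control, report the intensities themselves, since the ratio would be unreliable.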